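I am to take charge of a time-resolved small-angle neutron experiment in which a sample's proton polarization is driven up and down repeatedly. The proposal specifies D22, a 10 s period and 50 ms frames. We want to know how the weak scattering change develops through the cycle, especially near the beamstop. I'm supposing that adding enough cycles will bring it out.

More cycles won't remove the crossed-wire detector's own modulation, and neither will subtracting the mean. It approaches a thousandth of the intensity in leaked spots and likely spreads into low Q. I must minimize leakage and never normalize by an unchecked spot.

I also need a blank with identical cycling, trigger, framing, geometry and beamstop, counted comparably. Subtracting it is workable, although not demonstrably better than fitting the background. Assuming detector stability, I'll scale both runs together, remove their means, and subtract the blank's cycle-frequency sine and cosine terms at each Q.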